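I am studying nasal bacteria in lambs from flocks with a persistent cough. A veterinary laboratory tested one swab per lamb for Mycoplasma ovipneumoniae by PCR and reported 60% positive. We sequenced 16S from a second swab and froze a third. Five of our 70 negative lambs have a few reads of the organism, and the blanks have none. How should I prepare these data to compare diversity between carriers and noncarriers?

Retest those five lambs before counting them as noncarriers. The laboratory's PCR may detect fewer cells than sequencing can, but only cells on the swab it received. Light or patchy carriage could escape that swab.

Among negatives, the expected carrier fraction is p(1−Se)/[p(1−Se)+(1−p)Sp], using prevalence p, field sensitivity Se and specificity Sp. If specificity is nearly perfect and sensitivity is 90–98%, you should expect about 3–13%. Your 7% needs no contamination to explain it.

Search every library for further hits and check whether they sit beside heavily positive wells. Extract the flagged lambs' frozen swabs separately, then run species-specific qPCR in replicate with blanks and lambs negative by both methods. The confirmation rate for this organism is uncertain and cannot be assumed from other pathogens, so those controls matter. If the double negatives amplify similarly often, the confirmation is doubtful.

Otherwise, relabel confirmed lambs as carriers. Keep every laboratory-positive lamb as a carrier regardless of its reads, and compare diversity under both the corrected and the initial assignments.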